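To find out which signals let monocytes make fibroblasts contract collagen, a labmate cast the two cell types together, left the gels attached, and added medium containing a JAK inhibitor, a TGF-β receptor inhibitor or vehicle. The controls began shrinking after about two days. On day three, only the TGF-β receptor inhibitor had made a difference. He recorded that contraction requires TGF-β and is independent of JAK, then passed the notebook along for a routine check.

The JAK conclusion is premature because every treated gel received drug from the start. Tofacitinib can leave contraction intact when given at casting yet prevent most of it when given a day later. TGF-β receptor blockade tends to behave the opposite way, so its success does not validate his schedule.

He should cast drug-free gels and assign triplicates from each donor to vehicle, 1 µM tofacitinib at 0 h, or the same dose at 24 h only. The last arm is the main test. For 1 mL of gel plus medium, he should add 10 µL of 100 µM drug without changing the medium, match vehicle at both times, and verify that controls have not started shrinking. At 72 h, he should calculate 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means.

Why early dosing fails is unknown, so topping up cannot be assumed to fix it. An additional arm dosed twice helps separate fading activity from an effect of early exposure. Support for exactly 24 h is thin, so another negative calls for checking phospho-STAT3 suppression and trying nearby times.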